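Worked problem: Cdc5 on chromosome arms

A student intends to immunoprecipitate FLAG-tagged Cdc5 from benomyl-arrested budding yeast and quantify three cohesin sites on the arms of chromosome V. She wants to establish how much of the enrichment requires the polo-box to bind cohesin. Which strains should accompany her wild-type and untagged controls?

The customary choice, H641A/K643M, disables docking only partly. This pincer mutant retains approximately 50–70% of the enrichment, although almost all of it requires the polo-box to bind phosphorylatable Scc1 residues. W517F/V518A/L530A nearly eliminates the signal at cohesin. Since it cannot support growth, it can be carried with a wild-type gene that is switched off before the assay. She should use this allele, verify normal soluble levels, and corroborate the loss with intact Cdc5 in Scc1-S183A/S194A/S195A/S219A/S220A cells, checking that the altered Scc1 remains on chromosomes.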